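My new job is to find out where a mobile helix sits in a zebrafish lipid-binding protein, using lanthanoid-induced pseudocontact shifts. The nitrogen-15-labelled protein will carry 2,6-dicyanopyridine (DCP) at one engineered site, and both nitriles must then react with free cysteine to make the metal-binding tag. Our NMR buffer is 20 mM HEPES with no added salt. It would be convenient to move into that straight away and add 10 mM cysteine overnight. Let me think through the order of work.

Above all, I need to run the condensation in 0.5 M cysteine with 300 mM NaCl, and leave the NMR buffer until afterwards. Thirty minutes under those conditions converts both nitriles on GB1, and conversion is close to complete on ERp29 and maltose binding protein too.

My convenient version could cost a night and yield no usable tag. DCP on GB1 stays unreacted after a night with 10 mM cysteine and no salt. Merely adding 300 mM NaCl gets one nitrile converted, while the other tends to hold out below about 100 mM cysteine. The fish protein need not share that exact response to salt, but I have no grounds for betting labelled material on it.

So the order is as follows.

1. I attach DCP as usual. Salt does not accelerate attachment, so that step needs no change.
2. I remove surplus reagent by exchanging into 50 mM Tris-HCl, pH 7.5, with 300 mM NaCl, and save a few microlitres for a starting mass.
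3. I assemble 50 µM protein, 0.5 M cysteine, 300 mM NaCl, 50 mM Tris-HCl and 10 mM TCEP, the last to stop cystine from precipitating. I bring the whole mixture to pH 7.5 and hold it at 25 °C for 30 minutes. Less cysteine might do, but it is cheap compared with my protein.
4. I measure the intact mass. Each condensation contributes 104 Da, so I am looking for the DCP-protein plus 208 Da. A main peak at plus 104 Da, or at the starting mass, means the sample is not ready.
5. I exchange the finished protein into HEPES, which also removes free cysteine, and prepare the paramagnetic sample and its diamagnetic reference.

I will book the mass spectrometer for the afternoon of the reaction and make the move into HEPES only with the double adduct confirmed.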